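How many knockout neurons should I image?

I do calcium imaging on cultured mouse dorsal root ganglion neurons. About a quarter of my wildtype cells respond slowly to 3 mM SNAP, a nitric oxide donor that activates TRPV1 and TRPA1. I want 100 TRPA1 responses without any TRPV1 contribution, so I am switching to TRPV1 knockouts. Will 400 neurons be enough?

Best answer: Pilot SNAP in the knockout before choosing a number. Deleting TRPV1 can nearly abolish the slow TRPA1 response, possibly because TRPV1 helps maintain its partner. Collecting k responders at rate p takes k/p cells, and p may be around 0.01. That means 10,000 neurons, and since double knockouts respond about as often, you might collect only background. A strong mustard oil response can persist, so it offers little reassurance.

Alongside the pilot, give wildtype cells 1 µM BCTC from three minutes before a five-minute SNAP application. Acute TRPV1 blockade largely spares responses starting after the first minute, so it may suit you better. Confirm that 100 µM AP-18, a TRPA1 antagonist, removes them.

If you need knockouts, try ten minutes of pretreatment with 100 µM forskolin and 50 µM m-3M3FBS, including untreated cells and treated double knockouts as controls.

Evidence for the collapse is thin, labs differ, and many knockout neurons still respond to lidocaine or hemin. Check both amplitudes and counts in your own cultures.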